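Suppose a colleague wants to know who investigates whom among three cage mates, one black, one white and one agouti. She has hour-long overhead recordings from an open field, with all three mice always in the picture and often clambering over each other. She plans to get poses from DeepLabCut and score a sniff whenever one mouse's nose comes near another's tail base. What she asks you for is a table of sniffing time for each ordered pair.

Notice that every entry in her table comes from moments of contact. Those are exactly the moments when multi-animal DeepLabCut drops points and confuses individuals. A lost nose erases a sniff, and a swap credits the wrong mouse. Piling on training frames scarcely changes this.

So before computing anything, use those coats. Make a single-animal project, with `multianimal=False`, and write identity into the part names: `black_nose`, `white_nose`, `agouti_nose`, and likewise for every landmark. Now the network must locate each one in every frame. Label all three mice, favor contact scenes, and add roughly 200 frames at a time until held-out accuracy settles.

The evidence for this is still slim, so test both modes on hand-labeled encounters. Ask what fraction of all the true points each gets right, identity included. Screen for jumps and stretched bodies too, because a misplaced nose can invent a sniff.

Only then do you count qualifying frames for each ordered pair, divide by the frame rate, and fill in her table.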